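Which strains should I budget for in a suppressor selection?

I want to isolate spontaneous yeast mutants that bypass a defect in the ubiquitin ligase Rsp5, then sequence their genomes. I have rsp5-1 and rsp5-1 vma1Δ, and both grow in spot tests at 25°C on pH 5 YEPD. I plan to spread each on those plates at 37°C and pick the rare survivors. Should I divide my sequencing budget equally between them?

Spot both parents and wild type at 37°C on buffered and unbuffered YEPD before committing any money, with 25°C plates as controls. The pH 5 medium itself suppresses rsp5-1, so your single mutant will probably form a lawn, leaving no rare survivors to pick. Select that strain on unbuffered YEPD, where it should remain temperature sensitive. The vma1Δ double mutant should grow very poorly at 37°C even at pH 5, so your plates may suit it. These expectations are qualitative, so fund each selection only if its background growth proves low enough.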